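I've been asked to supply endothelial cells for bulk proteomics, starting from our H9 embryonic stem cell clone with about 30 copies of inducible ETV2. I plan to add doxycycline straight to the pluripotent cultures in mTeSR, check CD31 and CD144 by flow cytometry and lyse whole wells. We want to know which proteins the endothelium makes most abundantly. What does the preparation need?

Every unconverted cell will enter my lysate. In directly induced, high-copy clones, plain DMEM/F12 gives purer cultures than mTeSR, and adding insulin lowers purity. That varies between labs, so I'll try all three conditions on our clone, recording CD31+CD144+ percentage and number per seeded cell on day 3.

If plain medium improves purity and leaves enough material, I'll induce nearly confluent cells in it with 1 µg/mL doxycycline for three days, tolerate the losses and expand in the serum-free endothelial medium hECSR. If it doesn't, I'll keep mTeSR.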